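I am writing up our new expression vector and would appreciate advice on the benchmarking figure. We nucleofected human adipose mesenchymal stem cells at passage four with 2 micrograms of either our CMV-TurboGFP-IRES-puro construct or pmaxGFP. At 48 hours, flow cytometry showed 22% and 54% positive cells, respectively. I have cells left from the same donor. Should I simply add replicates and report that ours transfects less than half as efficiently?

Replicates would preserve a bias in the kit's favor. TurboGFP tends to produce dimmer cells than its close relative in pmaxGFP, and dim cells get scored as untransfected.

1. Above all, equalize the reporter. Move your entire TurboGFP-IRES-puro insert, translation start included, into the pmax backbone. This also matches position, since a first cistron yields only about two-thirds of monocistronic expression.
2. Nucleofect your construct (A), the new plasmid (B) and pmaxGFP (C), using equal moles instead of equal mass. Gate with a nonfluorescent plasmid, and repeat on separate days.
3. Report within-day A/B, for percentage and intensity, as your benchmark. Show B/C separately as the insert's contribution. Too little is known to substitute a standard correction.
4. If A and B agree but fall below C, conclude that the insert caused the gap. If A falls below B, examine your promoter and intron.
5. Look for positives blending into the negative peak, which signals a brightness-sensitive count. Claim poorer delivery only with independent evidence, such as nuclear plasmid qPCR.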